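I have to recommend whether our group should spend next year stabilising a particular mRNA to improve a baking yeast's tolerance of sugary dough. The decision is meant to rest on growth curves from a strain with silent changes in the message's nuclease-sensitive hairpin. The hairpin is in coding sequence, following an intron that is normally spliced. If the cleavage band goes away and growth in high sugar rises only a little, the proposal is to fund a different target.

The obvious move is to rank the target by that small gain and drop it. I'd then be staking a year on the assumption that silent changes do nothing except stop cleavage.

That assumption fails for budding yeast BDF2. Its synonymous hairpin allele shows no detectable Rnt1p product but acquires a 3′ splice site that gets used. In cells without BDF1 at 0.6 M NaCl, it gives weaker rescue than removing four codons from the hairpin tip. I don't know that our gene will follow suit, but its upstream 5′ splice site makes the route possible.

My recommendation therefore needs one more strain, with a small in-frame hairpin deletion. I'll run both alleles against the parent at a sugar concentration where rescue is evident and still has room to rise. If they differ, something is allele-specific, and growth alone won't tell me in which strain. I'd look for new junctions by sequencing RT-PCR products spanning the 5′ splice site and the edit.

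Matching small gains will support moving on. If the deletion does much better, I'll keep the target on our shortlist.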